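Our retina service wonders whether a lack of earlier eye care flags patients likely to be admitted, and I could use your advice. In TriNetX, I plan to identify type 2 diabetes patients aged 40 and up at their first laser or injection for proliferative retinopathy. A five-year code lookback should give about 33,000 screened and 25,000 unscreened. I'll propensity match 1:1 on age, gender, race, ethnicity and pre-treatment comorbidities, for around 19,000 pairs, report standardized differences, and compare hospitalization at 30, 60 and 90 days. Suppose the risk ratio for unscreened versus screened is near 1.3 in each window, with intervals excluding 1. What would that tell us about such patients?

Let's start with what we measure: eye care and admissions recorded at participating organisations. Some “unscreened” patients will have been examined elsewhere. That dilutes the contrast, and their admissions are also likelier to go unrecorded, so this would tend to hide an excess.

Could matching create one? We drop about a third of patients, but we select on baseline characteristics without using outcomes. If risk were equal among comparable patients, we would expect a ratio near 1. Trimming mainly changes whom the result describes, and we retain roughly three quarters of the unscreened.

What else gives 1.3? People who miss eye care may have undiagnosed kidney disease, poorer glucose control or worse access, even when their codes match. That could explain the whole excess, but those hidden problems are exactly what we want a flag to reveal.

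So we can conclude that patients reaching treatment without recorded eye care have about 30% higher short-term admission risk than otherwise similar screened patients. It is a modest risk marker, without showing that screening prevents admissions. The windows overlap, so they are not independent confirmations. We should report absolute risks to judge whether a prompt medical review at first treatment is worthwhile.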